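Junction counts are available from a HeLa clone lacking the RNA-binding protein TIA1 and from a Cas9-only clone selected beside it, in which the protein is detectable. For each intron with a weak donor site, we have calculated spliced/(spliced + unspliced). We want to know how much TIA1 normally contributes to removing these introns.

Most people would first subtract the two fractions. But each clone reports splicing, f, at its own protein level, so subtraction gives f(control) − f(0), whereas the normal contribution is f(parental) − f(0). The missing part is f(parental) − f(control). A control with a quarter of the parental protein therefore loses three quarters of a linear effect, and possibly all of a threshold effect.

How often selected clones run low is unknown. Blot yours against serially diluted parental lysate, choose one that matches, and measure parental splicing before trusting a null.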